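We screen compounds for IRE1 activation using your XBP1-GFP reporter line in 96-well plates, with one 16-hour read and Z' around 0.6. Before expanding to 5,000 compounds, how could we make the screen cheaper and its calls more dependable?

I'd move to 384-well plates, screen once at a single concentration, and spend the savings on confirming hits. A Z' of 0.6 is already good, but it says little about compound artefacts, which will be your main source of wrong calls.

1. Miniaturise first. Start with 3,000 to 5,000 cells in 40 µl, with compounds at 10 µM and DMSO matched at 0.5% or less. With 320 compounds per plate, the library needs 16 plates instead of about 63.

2. Keep at least 16 vehicle and 16 positive wells per plate, using your current activator, and add some at a submaximal dose to check sensitivity to weak hits. Resting freshly seeded plates at room temperature for 30 to 60 minutes reduces edge effects.

3. Pilot one compound plate on two separate days, looking for Z' above 0.5 and matching hits. Read at 8, 16 and 24 hours to check your timing, and use one frozen cell bank throughout.

4. Get toxicity data from the same wells. If you can image, add Hoechst at the end and measure GFP per cell and cell count. A read immediately after dosing cheaply flags fluorescent compounds.

5. Call hits within each plate, starting at a robust z-score above 3, and inspect heat maps for positional effects. Retest in triplicate, then run eight-point dose responses, including parental cells to expose autofluorescence.

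6. Confirm the survivors from fresh powder by qPCR for endogenous spliced XBP1 and DNAJB9. An IRE1 RNase inhibitor such as 4µ8C should abolish the splicing response. Add CHOP and BiP to distinguish selective activators from general ER stressors.

If you lack reliable 384-well dispensing, half-area 96-well plates save reagents with little redevelopment. If the pilot shows poor agreement for modest hits, screen in duplicate on separate days. I'd avoid pooling compounds, because one toxic member can conceal an activator.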